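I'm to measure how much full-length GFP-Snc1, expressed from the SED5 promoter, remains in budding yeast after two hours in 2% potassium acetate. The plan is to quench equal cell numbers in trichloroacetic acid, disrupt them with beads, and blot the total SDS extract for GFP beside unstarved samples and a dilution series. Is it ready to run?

Starved cells are rich in proteases, but the acid quench deals with digestion during extraction.

I notice that a familiar reporter is being taken into an unfamiliar state, where a change in its distribution can pass for the loss of whatever it normally marks. Indeed, GFP-Snc1 goes diffuse in acetate, for no known reason, while its paralog Snc2 stays bright on the trans-Golgi network. To locate v-SNARE compartments, I'd need Snc2 and a membrane-embedded marker such as Drs2.

But that error requires reading location, and extending it to the other paralog. I'm only asking how much of this one fusion remains, and a total extract collects it whether it is clustered or dispersed. I'll run the blot as written, and quantify the full-length band against the dilution series.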